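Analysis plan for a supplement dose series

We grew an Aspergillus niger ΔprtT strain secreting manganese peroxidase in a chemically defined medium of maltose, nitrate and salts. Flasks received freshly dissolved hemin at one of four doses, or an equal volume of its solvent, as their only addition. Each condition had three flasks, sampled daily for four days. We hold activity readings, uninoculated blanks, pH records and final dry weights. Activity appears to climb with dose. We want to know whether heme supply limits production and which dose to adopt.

A supplement response can be mistaken for heme limitation when the supplement is hemoglobin, which is mostly protein. Soy protein or skim milk at about 5–7.5 g/L can reproduce that response without heme, even in ΔprtT hosts, and an albumin control can miss this. Our flasks received hemin alone, so added protein cannot explain a gain. We will use an ordinary dose-response analysis.

1. We will subtract the matching uninoculated blank from each reading and convert rates to U/L. Blanks must match by dose because hemin can contribute color and background oxidation.

2. We will average repeat assays within each flask and treat the flask as the independent replicate.

3. We will plot all four days to reveal any early peak, using day four as the primary endpoint.

4. For each dose, we will calculate the gain as mean activity with hemin minus mean activity with solvent. Dunnett's procedure will supply simultaneous 95% confidence intervals, using log activities if the spread grows with the mean.

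5. We will repeat the comparison per gram of dry weight and inspect the pH records, to see whether growth or acidity accounts for the response.

6. If a clear gain remains, we will conclude that heme supply limits active enzyme production in this medium and give it priority in further work. If the intervals are too wide to tell, we will add replicates.

7. We will adopt the lowest dose on the plateau, extending the range if activity is still rising at the top dose.

8. We will confirm that dose with a new inoculum and a fresh stock. Responses to hemin vary among laboratories, so anyone transferring the recipe should repeat the comparison against solvent in their own strain.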